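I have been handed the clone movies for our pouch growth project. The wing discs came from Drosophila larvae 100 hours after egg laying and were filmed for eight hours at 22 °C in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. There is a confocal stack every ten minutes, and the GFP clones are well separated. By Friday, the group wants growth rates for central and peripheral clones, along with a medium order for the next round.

I would normally keep the standard medium and read growth straight from clone volumes. The weakness is that an explant can look healthy while the medium holds it back. That is a concern for discs of about 72 hours kept for many hours, possibly because extracellular adenosine inhibits proliferation. For those I would add adenosine deaminase at about 8.3 ng/ml and compare with vehicle before trusting a plateau.

These larvae, though, were 100 hours old. Low-ecdysone medium was developed mainly for older discs like theirs, which can grow without the enzyme. I can use the movies as they are and reorder the same ingredients.

I will segment each clone in three dimensions, since a curved epithelium makes projected area misleading. Averaging three consecutive frames will give me one volume per hour, and each rate is then ln(V₂/V₁)/(t₂ − t₁). I will assign clones to centre or periphery by their starting position, plot the hourly rates, and compare the two regions within each disc. Friday's figure should state the age and the temperature.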